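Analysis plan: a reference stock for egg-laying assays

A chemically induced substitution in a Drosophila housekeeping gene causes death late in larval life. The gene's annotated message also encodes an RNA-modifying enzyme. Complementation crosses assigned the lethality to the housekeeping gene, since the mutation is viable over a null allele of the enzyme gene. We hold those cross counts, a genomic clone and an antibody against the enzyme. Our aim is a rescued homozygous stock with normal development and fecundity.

The stock will be built from the genomic clone with both coding sequences intact, using a promoter validated for rescue. Restoring only the housekeeping gene could leave the enzyme depleted, because a substitution can reduce both outputs of one message. The complementation crosses show only that enough enzyme remains for survival, and normal egg laying may need more.

Enzyme abundance will be measured by replicated westerns of young larvae from controls, mutants, single-gene rescues and complete rescues. We will report (enzyme / loading control) divided by that ratio in controls. A reduction corrected only by complete rescue will be read as an effect on both genes.

All eclosing adults will be scored for defects, particularly those associated with enzyme loss, before females are selected. Eggs per female will be compared with background-matched wild type. Dosage tolerance will be tested in wild type with zero, one and two copies against insertion-site controls.

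How often alleles behave this way is uncertain. Single-gene rescue will be acceptable if our measurements establish that the enzyme is spared.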